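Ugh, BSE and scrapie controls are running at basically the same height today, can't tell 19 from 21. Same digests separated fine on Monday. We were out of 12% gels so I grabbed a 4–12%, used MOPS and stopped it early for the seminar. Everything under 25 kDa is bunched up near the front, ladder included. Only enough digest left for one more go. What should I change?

Go back to a 12% gel and Monday's buffer and settings, even if that means borrowing one or waiting. The bunched ladder points to the run, since a 4–12% in MOPS resolves that region poorly, especially when stopped early. Your digests are probably fine, so keep them frozen.

If you must use the 4–12% Bis-Tris, switch to MES and run at 200 V for about 35 to 40 minutes, until the dye reaches the bottom. Try it with prestained ladder alone first, and check that the 15 to 25 kDa region opens up.

For the real run, put the controls in adjacent central lanes and avoid overloading. If the gap is still marginal, probe with P4, which detects scrapie but barely sees BSE. You could try that on today's stripped membrane first.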